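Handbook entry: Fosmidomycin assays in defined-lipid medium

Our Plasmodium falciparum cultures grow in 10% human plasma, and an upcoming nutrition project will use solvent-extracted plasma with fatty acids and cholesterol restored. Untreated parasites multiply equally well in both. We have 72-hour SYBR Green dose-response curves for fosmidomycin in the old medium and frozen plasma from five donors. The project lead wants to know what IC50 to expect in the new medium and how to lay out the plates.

A fosmidomycin curve arises from two supplies of isoprenoids. The drug blocks the parasite's own synthesis, but the parasite can still phosphorylate external prenols and use them for protein prenylation. Untreated cultures do not need this salvage, so equal growth cannot establish that media are equivalent. Even 10% plasma is protective, probably through geranylgeraniol. **Expect delipidation to lower the IC50 about threefold.**

1. Split each donor's plasma into whole and delipidated portions, because donor differences can hide the shift.
2. Dialyze out the solvent, then supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth but cannot replace prenols.
3. Center the new dilutions on one third of the whole-plasma IC50, since the old series may sit too high. Pilot twofold steps covering sixteenfold on either side, and adjust until both plateaus appear.
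4. Run the pairs together to limit daily variation. Calculate IC50(whole)/IC50(delipidated) for each donor, average the logarithms and convert back.
5. Add an arm with 5 µM geranylgeraniol to confirm salvage. Extend its drug range upward, because the IC50 can rise more than tenfold.
6. Include a prenol kinase knockout if available, extending its range well downward to allow for roughly tenfold greater sensitivity in plasma. It should show no rescue and little response to delipidation. Similar shifts in both lines suggest another cause, such as residual solvent.

Do not label the extracted medium salvage-free. Incomplete extraction or erythrocytes may still supply prenols, so expect the knockout to remain more sensitive there. Lipid-rich albumin also contains geranylgeraniol and cannot provide that baseline either.

Threefold is a planning estimate for 72-hour assays, with thin evidence across donors and strains, so report your own ratios. Do not extend it to other drugs or to patients.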